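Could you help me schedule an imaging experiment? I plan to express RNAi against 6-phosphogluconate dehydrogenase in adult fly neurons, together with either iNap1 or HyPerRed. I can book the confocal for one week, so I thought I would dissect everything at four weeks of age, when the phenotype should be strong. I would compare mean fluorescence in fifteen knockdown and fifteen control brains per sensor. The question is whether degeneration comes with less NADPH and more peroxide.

Fluorescence reports NADPH or peroxide only while the cells contain working sensor. After weeks of pentose phosphate pathway knockdown, fly neurons seem to lose the fluorescence of both your sensors, with less fading in controls. The evidence is anecdotal, but your design stakes everything on one late age, and a dark brain could be misread as having little peroxide.

Age a small batch before you use that booking. At four weeks, image a few knockdown brains, a few controls and a few with no sensor, without changing laser power or gain. Ask whether both sensor-bearing genotypes are clearly brighter than the sensorless brains. Excite iNap1 at 405 nm, where oxidation lowers its signal. Oxidation raises HyPerRed, so suspect failure if both are down.

Next, see whether the signals move and come back. Give iNap1 brains 100 µM cumene hydroperoxide and then 40 µM NADPH. Give HyPerRed brains 600 µM H2O2 and then 10 mM pyruvate. This works in larval eye discs permeabilized with digitonin, so try it first, though adult brains may need adjustments. Confirm visibility and response in both genotypes at any age you end up comparing.

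Set aside flies for late damage measurements too. You can stain fixed brains for 4-hydroxynonenal (1:100) and divide by N-cadherin (1:10) in the mushroom body calyx. However, at twenty days that signal rises with G6Pdh knockdown and does not rise with yours, although both cause neurodegeneration. Include ordinary age-matched histology so that a negative stain is not mistaken for healthy tissue.

If both genotypes are visible and responsive, book the four-week session. If not, report the failed samples as unmeasurable, image after five days of knockdown, when both sensors remain measurable, and give the old flies to histology.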